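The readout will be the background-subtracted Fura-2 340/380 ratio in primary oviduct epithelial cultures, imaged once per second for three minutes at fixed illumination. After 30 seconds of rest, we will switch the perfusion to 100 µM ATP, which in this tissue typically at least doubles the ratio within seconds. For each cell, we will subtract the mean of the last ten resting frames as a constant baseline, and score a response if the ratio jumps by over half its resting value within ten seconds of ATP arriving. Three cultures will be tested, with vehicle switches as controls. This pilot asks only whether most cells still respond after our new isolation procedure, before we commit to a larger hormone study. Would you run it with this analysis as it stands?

The analysis treats the resting ratio as constant, which requires drift to be small relative to the response over the interval being scored. Fura-2 can bleach and leak, and the ratio does not cancel these effects perfectly. However, the baseline comes from the last ten resting frames and scoring ends ten seconds after ATP arrives, so the relevant span is about twenty seconds plus the perfusion delay. Drift would have to reach 50% in that time to create a response, which is implausible for ordinary bleaching at one ratio per second. Slow changes later in the recording never enter the score.

The next question is whether real responses could be missed. A doubling is a 100% rise, twice the threshold, and a calcium transient lasting several seconds will span several frames. The window is tied to ATP arrival, so tubing delay does not consume it. Receptor desensitisation would mainly shorten the response after the initial rise has been captured. A cell left with very high resting calcium might fall short, but that is the kind of damage the pilot ought to count against the isolation.

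False positives could come from the switch itself, since oviduct epithelium is sensitive to flow and beating cilia can move the image. The ratio suppresses much of the movement artefact, and vehicle switches test directly for both effects. Background subtraction also keeps a fixed offset from compressing the fractional change.

Cells within a culture are not independent, and coupling may carry a signal between neighbours. That would matter for assigning receptors to individual cells, but here all are bathed in a strong ATP dose and the question is only whether most respond. Three cultures are reasonable for that coarse decision.

I would run the pilot with the analysis as it stands.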